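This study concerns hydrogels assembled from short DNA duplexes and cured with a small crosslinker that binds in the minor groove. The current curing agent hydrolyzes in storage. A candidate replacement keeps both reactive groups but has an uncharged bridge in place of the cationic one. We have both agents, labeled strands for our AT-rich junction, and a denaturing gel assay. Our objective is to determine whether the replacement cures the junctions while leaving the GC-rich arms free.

The primary outcome will be each agent's ranking of sites. Junction yield alone would miss a switch toward the arms. That switch is plausible because the cationic bridge may both anchor the agent at AT pairs and exclude it from GC pairs, and losing both effects can carry the preference past equality. Precedent is sparse, so we will measure the direction.

Both agents will be tested in one buffer on single-site duplexes representing the junction and variants with one or two GC replacements at central, reacting or flanking positions. Exposure will be subsaturating on whichever duplex each agent crosslinks best. We will calculate yield as X/(X + U), where X and U are the crosslinked and uncrosslinked band intensities. Because effective doses differ, ranks will be assigned within agents.

Heat depurination, piperidine cleavage and fragment analysis will identify attachment points, including in samples without a crosslink band. Intact mass will check composition but cannot resolve isomers.

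Acceptance requires matching ranks and attachment points, with the replacement sparing the variants that the current agent spares.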